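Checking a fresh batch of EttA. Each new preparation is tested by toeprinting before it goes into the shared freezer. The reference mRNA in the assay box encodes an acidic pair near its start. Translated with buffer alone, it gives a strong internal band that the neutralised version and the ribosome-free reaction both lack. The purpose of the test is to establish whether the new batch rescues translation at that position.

1. Confirm the buffer band. Sites that give none, probably because ribosomes fall off, call for capture with ATPase-deficient EttA-EQ2 on native and neutralised templates. This reference holds its ribosomes visibly, so omit the mutant.
2. Translate both templates with buffer or 5 µM new EttA, because the neutralised lanes show which band belongs to the motif.
3. Include a trusted batch and a retapamulin lane, to provide a rescue standard and mark initiation.
4. Pass the preparation if it clears the band comparably, since clearance of a stable stall indicates rescue.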